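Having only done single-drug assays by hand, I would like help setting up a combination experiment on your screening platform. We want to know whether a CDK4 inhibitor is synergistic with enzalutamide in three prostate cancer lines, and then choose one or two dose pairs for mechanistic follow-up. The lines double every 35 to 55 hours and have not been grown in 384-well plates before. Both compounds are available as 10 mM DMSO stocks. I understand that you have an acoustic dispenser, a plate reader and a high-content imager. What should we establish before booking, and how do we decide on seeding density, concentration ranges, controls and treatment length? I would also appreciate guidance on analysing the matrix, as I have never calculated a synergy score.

I would plan a growth pilot, a single-drug titration and then the matrix. Before booking, confirm each line's androgen receptor and Rb status, since losing either can remove a drug's effect, and test for mycoplasma. Send us your plate type and stock details so we can check dispenser compatibility.

For the pilot, seed 250, 500, 1,000 and 2,000 cells per well in 50 µL and image daily. Choose a density that keeps controls growing and below about 80% confluence at the end. Six days of treatment, starting the day after seeding, should allow roughly three to four doublings. Poly-D-lysine helps loosely attached lines such as LNCaP. Keep one serum lot throughout, and avoid charcoal-stripped serum unless you add back androgen.

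Next, titrate each drug in threefold steps, from about 1 nM to 3 µM for the CDK4 inhibitor and 10 nM to 20 µM for enzalutamide. Check your inhibitor's potency across the CDK family, since at a few micromolar even a selective one may reach CDK2 or CDK1 and hold cells in G2/M. Titrating an Rb-deficient line such as DU145 alongside will flag doses that act beyond CDK4. Build an 8 by 8 matrix, including zero doses, around each half-maximal concentration. The lowest doses will need intermediate stocks. Backfill all wells to the same DMSO concentration, at most 0.3%, and include scattered vehicle wells, a kill control and a day-zero plate. Fill the outer wells with medium, randomise positions, and run duplicate plates in three independent experiments.

Read out Hoechst-stained nuclear counts on the imager, ideally with a dead-cell dye. ATP assays can underestimate the effect because arrested cells keep enlarging.

For analysis, normalise counts to each plate's vehicle wells and upload them to SynergyFinder. Start with Bliss, which compares your result with independent action: two drugs that each leave 50% of cells should together leave 25%, so observing 10% scores 15 points. Scores above 10 conventionally suggest synergy, but check Loewe as well and trust reproducible patches over single wells. Pick follow-up pairs within such a patch, where each drug alone gives about 20 to 50% inhibition, and confirm them in your follow-up plate format. Favour lower CDK4 inhibitor doses that reduce phospho-Rb and enrich G1, which you can judge from integrated Hoechst intensity.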